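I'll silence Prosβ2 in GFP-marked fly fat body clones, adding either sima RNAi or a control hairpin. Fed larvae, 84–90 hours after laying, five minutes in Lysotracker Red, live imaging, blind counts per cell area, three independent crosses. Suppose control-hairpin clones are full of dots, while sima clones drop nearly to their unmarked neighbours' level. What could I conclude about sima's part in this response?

Adding a second hairpin can mimic suppression by sharing out Gal4 or the silencing machinery and weakening the first knockdown. Your comparison clones also carry a second hairpin, though, and remain full of dots, so that is unlikely to explain a nearly complete loss.

Starvation or the approach of wandering can also raise Lysotracker staining in the fat body. Fed larvae at 84–90 hours should precede the main developmental rise, and the unmarked neighbours share each clone's age, nutrition and dye exposure. Those factors would not produce this difference between clones and their surroundings.

The remaining consideration is that Lysotracker reports acidic compartments. In fed fat body, induced dots are a reasonable indicator of autolysosomes, but they do not measure degradation or show which step has been lost. That limits the wording without undermining the comparison.

You could conclude that sima is required, within the affected cells, for most of the Lysotracker response to Prosβ2 knockdown. This supports the idea that proteasome impairment induces autophagy through Sima, the fly HIF-α, which the proteasome normally degrades. It does not by itself show that Sima stabilisation is the trigger or that Sima is sufficient. An independent sima hairpin would firm up the gene assignment, and an Atg8a flux reporter would extend the claim to autophagic turnover.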